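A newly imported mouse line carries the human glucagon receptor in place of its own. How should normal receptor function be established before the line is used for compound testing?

Compare homozygotes with wild-type littermates of both sexes across a glucagon dose range, since one large dose can hide reduced sensitivity, even with the natural hormone.

1. Confirm human receptor expression and loss of the mouse transcript in liver and kidney, and measure liver membrane binding.
2. Measure fed and fasted glucose, glucagon and amino acids, plus alpha cell mass. Increases in the last three are sensitive signs of weak signaling.
3. Compare glucagon EC50 and maximal cAMP response in primary hepatocytes.
4. Give vehicle or roughly 1, 3, 10, 30 and 100 µg/kg glucagon i.p. after a four-hour fast, following glucose for an hour in about eight mice per group. Adjust the range to include the lowest dose that reliably works in wild types, and test the genotype-by-dose interaction. A deficit only at low doses indicates reduced sensitivity.
5. Block the glucose response with a known human receptor antagonist.

Set acceptance margins beforehand, such as potency within twofold with normal baseline glucagon.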